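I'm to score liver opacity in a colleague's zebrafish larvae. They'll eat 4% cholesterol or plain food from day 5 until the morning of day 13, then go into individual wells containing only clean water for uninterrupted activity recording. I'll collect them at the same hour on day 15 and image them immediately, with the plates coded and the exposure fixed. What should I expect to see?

The obvious concern is that my expectations will colour a visual score, but the coding keeps me blind to diet.

Taking animals just as they come raises another thought. Differences can be hidden when an assay leaves out the pressure that exposes them, as when calcium sensors seem equivalent until magnesium is added to their buffer. For these larvae the pressure is fasting, and scoring them fed, or after only a day, can miss a quarter to a third of responders.

That undercount needs a recent meal, however, and mine won't have had one. The recording keeps them away from food for 48 hours, which is just the interval that brings out opacity. I expect dark livers in nearly all the cholesterol group and clear ones in their siblings. I'll image them on arrival as planned, and report the result as steatosis after a two-day fast.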